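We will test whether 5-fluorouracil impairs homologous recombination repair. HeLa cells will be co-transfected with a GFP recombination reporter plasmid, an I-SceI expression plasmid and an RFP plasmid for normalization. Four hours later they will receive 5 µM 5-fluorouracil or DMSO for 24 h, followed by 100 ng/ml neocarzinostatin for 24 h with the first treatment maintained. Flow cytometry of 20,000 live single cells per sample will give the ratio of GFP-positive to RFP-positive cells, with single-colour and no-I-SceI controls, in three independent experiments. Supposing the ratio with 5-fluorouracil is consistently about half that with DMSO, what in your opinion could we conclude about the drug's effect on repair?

The ratio measures recombination only if everything else affects GFP and RFP alike, so the question is what differs between the arms besides repair.

Cell-cycle position is one candidate, since recombination operates mainly in S and G2. To halve the signal by this route, the drug would have to roughly halve the time cells spend in those phases. However, 5-fluorouracil inhibits thymidylate synthase, and HeLa cells, with their weak G1 checkpoint, tend to enter S phase and accumulate there. An early-S bias could contribute, but a large loss of recombination-competent cells is unlikely, and a plasmid reporter needs no sister chromatid as donor.

Expression may also cancel imperfectly. RFP needs one round of expression, whereas GFP needs I-SceI production, cutting, repair and then its own expression. Incorporation of the drug into RNA could therefore cost more GFP-positive than RFP-positive cells. Still, treatment starts before much of either protein is made, and 5 µM is a moderate dose. Halving the ratio this way would require substantial suppression, which should show as dimmer RFP in the data already collected.

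Finally, neocarzinostatin is present in both arms, but its effect need not cancel. I-SceI supplies the reporter break, while neocarzinostatin adds genomic breaks that may compete for repair factors more severely in drug-treated cells. This limits how far the result generalises, although it would still represent reduced repair under those conditions.

Provided RFP intensity is similar and the no-I-SceI background is low in both arms, the reasonable conclusion is that 5-fluorouracil reduces homologous recombination of the plasmid reporter by about half in neocarzinostatin-treated HeLa cells. The result does not show direct inhibition of a recombination protein, since nucleotide shortage or replication stress could be the mechanism. Extending the claim to 5-fluorouracil alone would require a pair of samples without neocarzinostatin.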